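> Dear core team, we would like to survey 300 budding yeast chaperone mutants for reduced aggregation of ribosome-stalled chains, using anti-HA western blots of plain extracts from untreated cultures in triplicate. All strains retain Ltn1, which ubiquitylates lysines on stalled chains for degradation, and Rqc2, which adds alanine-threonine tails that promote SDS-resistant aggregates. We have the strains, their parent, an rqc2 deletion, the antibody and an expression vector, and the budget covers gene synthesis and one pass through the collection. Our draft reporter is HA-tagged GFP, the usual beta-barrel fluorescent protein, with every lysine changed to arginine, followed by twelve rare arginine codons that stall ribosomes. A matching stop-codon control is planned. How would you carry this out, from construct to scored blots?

The screen needs a stalled chain that survives in Ltn1-positive cells and aggregates because of its tail. Following the draft through translation, the ribosome stalls at the rare codons, splits, and leaves the chain on the large subunit. With no lysines, Ltn1 lacks its usual targets, so Rqc2 can add tails and the chain should largely survive release. The standard HA epitope contains no lysine, and cloning junctions can be written without any. That part of the design holds.

The state of the released protein is less reassuring. At the stall, the end of GFP is still within the exit tunnel, so the barrel cannot yet close. Replacing every lysine is also likely to impair folding, a judgement from general knowledge of GFP. The product could therefore be a misfolded chaperone client whose abundance and aggregation vary across precisely these mutants, regardless of tailing. A stop-codon control would expose some of this without repairing it. A spacer would let the barrel emerge but would leave the substitutions.

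Nothing in an anti-HA blot requires fluorescence, so the barrel can go. A polar, lysine-free carrier with no fold to achieve would leave the tail as the main cause of aggregation. Such a carrier might be degraded quickly or remain too soluble, which makes a pilot necessary before the single pass.

At extraction, aggregates could be discarded with the debris, and on the gel they could remain in the stack. Whole SDS lysates should therefore be loaded unclarified, with the stacking gel included in the transfer.

The recommended construct is HA, a soluble lysine-free carrier of roughly 150 residues, and the twelve rare codons. Synthesise two or three carrier versions with matching stop controls, and select one whose high-molecular-weight signal is strong in the parent but absent with the stop codon or rqc2 deletion. Success is plausible rather than assured. Only then blot the collection in triplicate, with parent and rqc2 lanes on each gel, scoring aggregate as a fraction of total HA signal.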